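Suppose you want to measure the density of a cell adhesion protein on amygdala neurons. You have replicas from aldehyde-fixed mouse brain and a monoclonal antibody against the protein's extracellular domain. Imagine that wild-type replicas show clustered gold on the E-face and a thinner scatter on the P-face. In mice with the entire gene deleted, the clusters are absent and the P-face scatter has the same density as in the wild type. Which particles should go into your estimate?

You count the E-face particles, just as the immunogen suggests.

Some of you will hesitate, because gold on a surprising face can be real. K57/1 was raised against a predicted extracellular loop of Kv4.2, and it labels the P-face in aldehyde-fixed intercalated neurons of the rodent amygdala. But remember what earns that signal our trust. It disappears when Kv4.2 is knocked out, and an antibody to the channel's C-terminus reproduces its pattern.

Now look at our example. These mice make none of the adhesion protein, yet their P-faces carry just as much gold. Whatever holds those particles there, it cannot be our target, and we needn't identify it to call it background. The E-face clusters do depend on the gene, and they sit where we predicted.

So measure the E-face area, count its gold, and divide the count by the area. Do the same on knockout E-faces and subtract that density. Report the difference as specific labeling, and leave the P-face scatter out.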